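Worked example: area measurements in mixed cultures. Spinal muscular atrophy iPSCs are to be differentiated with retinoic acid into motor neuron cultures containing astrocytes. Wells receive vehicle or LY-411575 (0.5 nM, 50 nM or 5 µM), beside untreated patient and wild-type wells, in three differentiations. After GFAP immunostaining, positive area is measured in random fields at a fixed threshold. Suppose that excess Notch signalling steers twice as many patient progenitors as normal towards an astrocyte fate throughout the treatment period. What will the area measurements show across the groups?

Let's start with what GFAP area actually measures. It comes from tissue sections, where thickness is fixed, cell packing is comparable and astrocytes already express the marker. It tracks astrocyte number only if each cell contributes a similar stained area without much overlap. Do our cultures meet those conditions?

Human astrocytes acquire GFAP slowly, but these cultures are taken to a stage that contains astrocytes, and the fate bias operates throughout treatment, so the drug has something to act on. Cells in a dish do spread and overlap unevenly. However, to erase a twofold difference in number, patient astrocytes would need about half the stained area each, or the fields would need to be nearly saturated. Neither is likely in a mixed neuronal culture, and any reactive enlargement of patient cells would widen the gap. We should expect the direction to hold, though the ratio may not be exactly two.

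We might also worry that LY-411575 shrinks the area by killing astrocytes. To mimic correction, it would have to remove about half of them. It inhibits Notch cleavage at around nanomolar concentrations or below, where its expected effect is to push progenitors towards neurons, and wholesale astrocyte death is unlikely. Off-target toxicity is more credible at 5 µM, but our conclusion need not rest on that dose. Nuclear counts and a neuronal marker would help interpret any extra fall there.

So we expect untreated and vehicle patient wells to match, with roughly twice the wild-type GFAP area. The 0.5 nM wells should show a partial reduction, and 50 nM a strong one, with 5 µM similar or somewhat lower as inhibition saturates. The higher doses may reach or undershoot wild type, because they also block normal Notch signalling. That dose-dependent fall would mainly reflect fewer progenitors becoming astrocytes.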